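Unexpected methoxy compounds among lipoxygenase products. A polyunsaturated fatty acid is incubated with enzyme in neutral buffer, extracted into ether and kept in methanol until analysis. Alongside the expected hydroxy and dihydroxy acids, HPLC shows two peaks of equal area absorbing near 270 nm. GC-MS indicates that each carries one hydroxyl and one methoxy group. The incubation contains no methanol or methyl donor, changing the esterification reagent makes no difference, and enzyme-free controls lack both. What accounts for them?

The methoxy groups almost certainly come from the storage methanol, most likely opening an allylic epoxide of the leukotriene A type, made by the lipoxygenase from its own hydroperoxide. Absorbance near 270 nm indicates a conjugated triene, and equal areas suggest two epimers formed by nonenzymatic attack on either face of a carbocation.

Water opens such epoxides to diols, within seconds for leukotriene A4. However, some of the 15,16-epoxytriene from α-linolenic acid can apparently survive neutral incubation and ether extraction, then slowly react with methanol to give a 9-methoxy-16-hydroxy pair. Other epoxides may not last as long, so survival needs checking. The alternative, especially after an acidic workup, is slow, acid-catalyzed exchange of an allylic hydroxyl in the triene diols.

To distinguish them, split a fresh extract between methanol, ethanol and acetonitrile, and analyze it immediately and after storage. Ethoxy analogues in ethanol, with neither pair in acetonitrile, confirm the solvent's role. Then store purified diols in methanol with the same acid exposure, and separately treat fresh extract with excess acidified methanol. Gradual formation from diols indicates exchange. Immediate formation from the extract, but not from diols treated alike, supports a surviving epoxide.

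To prevent the peaks, extract cold with minimal acid, wash and dry the ether, and analyze promptly. Otherwise store at −80 °C in a dry aprotic solvent, checking stability against a fresh extract. Report the peaks as solvent adducts and, if the checks support an epoxide, add them to the hydrolysis diols when estimating how much formed.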